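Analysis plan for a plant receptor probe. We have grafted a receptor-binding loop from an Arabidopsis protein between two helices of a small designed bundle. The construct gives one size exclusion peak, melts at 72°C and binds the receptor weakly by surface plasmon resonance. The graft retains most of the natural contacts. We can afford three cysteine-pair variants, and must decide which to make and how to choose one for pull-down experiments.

We will place the three disulfides in different regions, reserving one for the far ends of the helices entering and leaving the loop. The second will lie near the graft junctions, and the third will tie the motif to the remaining helix. Clustering them around the loop could miss the best variant. Even a stable bundle may have splayed helices, and joining their distant ends can improve affinity more than tenfold.

Candidates must have Cβ separations of about 3.5–4.5 Å and χ3 near ±90°, and must spare receptor contacts and residues that shape the loop. Disulfide-linked dimers will be excluded.

Every variant will be run beside the parent. We will scout from 5 nM to 50 µM, then center a twofold series on each estimated KD, extending dissociation as needed. Selection will rest on KD and off-rate, because melting temperature does not establish loop geometry. Our benchmark will be the natural protein with the omitted contacts mutated.

Evidence for distant crosslinks is limited, so we will let these measurements decide without presuming a winner.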